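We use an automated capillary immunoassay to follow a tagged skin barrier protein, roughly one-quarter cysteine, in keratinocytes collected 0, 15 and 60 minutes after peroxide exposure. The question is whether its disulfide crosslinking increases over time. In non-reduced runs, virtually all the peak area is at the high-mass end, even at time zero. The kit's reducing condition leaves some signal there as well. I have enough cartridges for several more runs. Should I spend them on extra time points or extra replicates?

Spend the next run on a reductant titration, comparing the 0 and 60 minute samples at every dose. Your readout is already at its ceiling before treatment. A subunit tethered by one disulfide counts as oligomer just as one tethered by several does, so further time points or replicates would repeat an uninformative measurement. Intermediate reduction should liberate the weakly tethered subunits first. The leftover signal suggests that your kit's reducing condition may itself be only partial.

1. Lyse without reductant and with 100 mM N-ethylmaleimide, which limits bonding after the cells break. If this brings a measurable monomer peak into the non-reduced runs, you can simply compare those.
2. Split each lysate into SDS buffer with 0, 1, 4, 10 and 30% final β-mercaptoethanol, working in a fume hood. These doses have not been validated, so expect to adjust them. Check what your instrument tolerates, and use a slab gel for the series if necessary.
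3. Give every aliquot the same protein concentration, heating and wait before injection, since all affect how far the reaction goes.
4. Run both time points together at each dose, with a size standard and an untagged control. If space is short, keep the middle doses and postpone replicates.
5. Integrate the peaks and divide oligomer area by the sum of monomer, dimer and oligomer areas. Very large species may escape detection in a capillary, so cross-check once on a blot transferred with its wells.
6. Confirm that monomer grows as oligomer declines, and that the time points rank consistently across informative doses.
7. Select a dose where time zero shows both forms clearly, and use it for the complete time course in independent cultures.

Estimate total expression from the highest dose only if the large species disappear. Your time course will track resistance to reductant, an indirect sign of crosslinking, and will not give the proportion of oligomer inside the cells.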